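Does passing a check make two cultures interchangeable? Yeast cultures kept growing slowly on a continuous feed can all meet the criterion for steady state. Yet those kept longer can need more sugar and survive less well once food becomes scarcer, for unknown reasons. A test of present condition can miss what the past has set in motion.

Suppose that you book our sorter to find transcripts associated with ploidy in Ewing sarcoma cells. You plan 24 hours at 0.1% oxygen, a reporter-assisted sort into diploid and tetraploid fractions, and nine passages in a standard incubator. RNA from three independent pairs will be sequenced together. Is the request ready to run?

Your design trusts a label awarded just after a stress to hold weeks later. Like the steady-state criterion, our gate certifies cells on the day, whatever their history. The yeast cannot tell us what will change, but in one Ewing line, diploids sorted after hypoxia develop nuclei resembling their tetraploid siblings' over six to ten passages. Unexposed diploids do not. You might sequence two similar populations and miss genes associated with ploidy.

Because sorting leaves the exposure's effects in place, please add an unexposed culture and collect both fractions from it. Passage all four in step, with the never-hypoxic diploids as your reference. Measure nuclei after sorting and again at harvest, and bring us every fraction for DNA cytometry before making libraries.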